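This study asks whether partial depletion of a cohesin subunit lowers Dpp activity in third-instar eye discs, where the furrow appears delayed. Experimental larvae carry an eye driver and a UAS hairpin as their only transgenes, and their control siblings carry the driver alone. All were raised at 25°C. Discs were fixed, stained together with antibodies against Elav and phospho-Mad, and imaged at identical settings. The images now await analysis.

We will compare knockdown discs directly with their sibling controls. Additional genotypes would be needed if signaling were read from an inherited reporter such as dpp-lacZ, which can worsen a partial knockdown while leaving controls normal. Here the readout is an antibody applied after fixation. It cannot have affected development, so the two existing groups serve the purpose.

Images will be coded to conceal genotype, and one disc per larva will be analyzed. For each disc, we will record furrow presence, eye field area, and the proportion of that area positive for Elav. Posterior medial photoreceptors will count as evidence that the furrow initiated.

Phospho-Mad intensity will be measured in a band of fixed width centered on the furrow, after background subtraction. Discs without a furrow will be reported separately. We will give the difference between genotypes with a confidence interval, accounting for replicate crosses.

A lower signal will be interpreted as reduced Dpp activity in the knockdown. Attribution to the cohesin subunit will rest on the usual second hairpin and rescue transgene.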